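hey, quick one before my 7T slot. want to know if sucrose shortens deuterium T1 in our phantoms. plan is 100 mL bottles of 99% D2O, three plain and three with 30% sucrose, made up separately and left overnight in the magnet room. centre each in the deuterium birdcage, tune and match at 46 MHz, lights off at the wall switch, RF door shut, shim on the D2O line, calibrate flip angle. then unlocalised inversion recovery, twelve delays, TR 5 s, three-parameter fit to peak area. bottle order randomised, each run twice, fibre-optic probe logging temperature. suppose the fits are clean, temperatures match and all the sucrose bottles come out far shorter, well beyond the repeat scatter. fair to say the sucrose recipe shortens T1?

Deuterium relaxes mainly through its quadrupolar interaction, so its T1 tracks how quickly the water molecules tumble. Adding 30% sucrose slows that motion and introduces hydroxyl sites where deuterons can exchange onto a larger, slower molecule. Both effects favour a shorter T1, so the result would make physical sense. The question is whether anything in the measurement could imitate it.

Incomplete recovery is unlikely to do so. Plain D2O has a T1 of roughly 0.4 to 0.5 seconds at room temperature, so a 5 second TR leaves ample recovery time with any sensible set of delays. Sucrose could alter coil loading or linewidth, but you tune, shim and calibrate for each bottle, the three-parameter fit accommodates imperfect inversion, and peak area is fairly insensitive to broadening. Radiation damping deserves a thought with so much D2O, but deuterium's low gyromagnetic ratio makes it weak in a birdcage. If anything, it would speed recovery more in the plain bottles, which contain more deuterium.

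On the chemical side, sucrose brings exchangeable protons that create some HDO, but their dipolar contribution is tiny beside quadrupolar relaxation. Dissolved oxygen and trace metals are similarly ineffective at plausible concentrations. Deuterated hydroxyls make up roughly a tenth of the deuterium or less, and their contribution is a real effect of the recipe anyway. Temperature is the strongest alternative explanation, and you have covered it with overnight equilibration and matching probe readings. One bad bottle or scanner drift is also implausible, given separate preparations and a randomised order.

Could the room itself matter? A wall switch can leave lighting drivers energised, so a dark room may still be noisy at 46 MHz. That would be a real concern if you were measuring millimolar metabolites or natural-abundance deuterium in small voxels, where peaks sit near the noise and a modest loss of sensitivity can spoil a fit. You would then want to compare the noise with the lighting isolated at its breaker. It would be more troubling still if such weak samples were scanned one group after the other while the interference changed. Here you are collecting the whole signal from 100 mL bottles made with 99% D2O, which is enormous by comparison. Added noise would slightly increase the scatter, and it has no plausible way to produce clean, much faster recoveries in just the sucrose bottles, twice each and in random order.

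So yes, with those results it is fair to say that the sucrose recipe shortens deuterium T1 in your phantoms at 7 T and the logged temperature. Go ahead as planned, with the lights off at the wall switch.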